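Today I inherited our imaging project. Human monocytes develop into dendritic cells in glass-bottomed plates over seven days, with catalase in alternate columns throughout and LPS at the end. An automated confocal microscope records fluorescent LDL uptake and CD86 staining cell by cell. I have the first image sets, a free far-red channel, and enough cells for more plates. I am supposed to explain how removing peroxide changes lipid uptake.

I could label the catalase columns "low oxidant", but that assumes production stays fixed for a week. These cells can apparently increase it, ending up roughly half again as bright with an oxidant probe even as medium peroxide drops. Using a microscope does not change that biology.

I need two readings per well. I will assay the supernatant with Amplex UltraRed and peroxidase, then image CellROX Deep Red with identical settings and minimal illumination. For each donor, I will take median cell intensity, subtract the matching arm's unstained background, and divide catalase by control. Bright cells would not mean that the enzyme had failed.

The new plate map must also test cause. Both arms get vehicle or MitoQ, starting near 20 nM and adjusted to dim the probe while keeping cells alive. If MitoQ pulls LDL uptake back toward control, extra intracellular oxidant is implicated. If it imitates catalase, I will favour oxidant loss.

This behaviour is not widely established, so my plates have to confirm it. I will write "oxidant signal", since CellROX cannot identify H₂O₂.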